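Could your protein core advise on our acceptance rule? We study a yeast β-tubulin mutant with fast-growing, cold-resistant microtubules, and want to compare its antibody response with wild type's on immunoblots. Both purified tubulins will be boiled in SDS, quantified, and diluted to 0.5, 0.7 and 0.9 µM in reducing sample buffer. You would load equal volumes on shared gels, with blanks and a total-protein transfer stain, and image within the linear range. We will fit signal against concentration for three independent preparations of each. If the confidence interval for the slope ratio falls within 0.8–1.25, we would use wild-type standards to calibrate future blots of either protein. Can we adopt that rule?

Native mutant tubulin might assemble at concentrations or temperatures at which wild type stays soluble, so a tube waiting on ice could contain polymers that are lost in a spin or sampled unevenly. In your sequence, though, each molecule is boiled in SDS before it is quantified and diluted. It is unfolded and coated with detergent by the time its concentration is assigned, and it cannot assemble at any of the three dilutions. Earlier losses would reduce yield without biasing the load. Detergent also limits adsorption to tube walls, and quantifying before adding reducing buffer avoids a common assay interference.

The molecule next moves through the gel and onto the membrane beside its wild-type counterpart. Shared gels give both the same transfer, antibody incubation and exposure, while the total-protein stain reveals uneven loading or transfer. Once there, the mutant may bind antibody differently if the substitution affects the epitope, but that is the very difference you intend to measure. Saturation could hide it by compressing both signals, which working within the linear range addresses, and the blanks establish background.

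Each band then becomes a point on a fairly short line, since the concentrations span less than twofold. With three preparations per protein as the independent replicates, the slope ratio may have a wide confidence interval. That creates a risk of an inconclusive result, but your rule handles it properly. Requiring the entire interval to lie within 0.8–1.25 means that noisy data will tend to withhold acceptance, rather than pass merely because no difference was detected. A pass would support shared calibration to that tolerance for this antibody, these blotting conditions and the loading range tested.

You can adopt the rule as written. The mutant's unusual assembly behavior does not survive sample preparation, and the comparison measures the denatured antibody response on which your future standards will depend.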